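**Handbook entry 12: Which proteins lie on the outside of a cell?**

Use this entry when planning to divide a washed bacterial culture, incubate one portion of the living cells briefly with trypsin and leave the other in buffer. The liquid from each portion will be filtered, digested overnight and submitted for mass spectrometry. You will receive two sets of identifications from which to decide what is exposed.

1. Compare known secreted proteins between portions before subtracting. In live Salmonella enterica, FlgM and, in some strains, Sip proteins appear with trypsin but go undetected in digested controls. Whether other species behave likewise is unsettled, so check yours.
2. If they are missing from both, confirm that your strain secretes them, because otherwise the comparison tells you nothing.
3. If recovery is similar, subtract them normally, since the control represents them.
4. Report trypsin-only secreted proteins as protease-dependent recovery, because this unexplained pattern does not establish location.
5. Confirm surface candidates independently, for example by staining intact cells with antibodies.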